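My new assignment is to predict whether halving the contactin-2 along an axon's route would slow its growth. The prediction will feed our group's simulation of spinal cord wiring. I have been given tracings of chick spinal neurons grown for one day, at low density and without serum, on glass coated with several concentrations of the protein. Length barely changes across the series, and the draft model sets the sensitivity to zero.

Before fitting anything, I need measurements on a background that cells cannot grip. Glass can sustain axons even under these lean conditions, apparently through proteins the cells release. A zero in our model might merely describe the coverslip.

I will request hexagonal gold nanodot arrays and block the exposed glass with polyethylene glycol (PEG) silane. Nickel-loaded thiol-nitrilotriacetic acid on the dots will hold the ectodomain by a membrane-proximal His tag, fixing its orientation. Binding takes 1 µg/mL in PBS overnight at 4°C, followed by five washes of 15 minutes.

At one protein per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm². Halving the density thus means widening the spacing about 1.4-fold. I will cover native density, half of it, and lower values until attachment fails, fitting attachment and length separately and allowing for thresholds.

Not every lab finds the same masking, so I will test bare glass alongside. If PEG alone stays cell-free all day and length is still flat across the relevant densities, I can defend the zero.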